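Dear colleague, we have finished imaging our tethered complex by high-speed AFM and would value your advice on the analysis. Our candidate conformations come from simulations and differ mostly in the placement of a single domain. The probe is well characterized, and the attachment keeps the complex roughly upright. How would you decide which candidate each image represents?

I would avoid direct template fitting. Movement between scan lines roughens the silhouette, which can dominate the score and favor incorrect candidates despite your characterized probe and upright complex.

Generate training scans with a new random shift, tilt and rotation about the starting pose on every line, generously covering your observed roughness. Train one network to identify the conformation and restore the undistorted image. Once it has labeled a frame, fit that conformation alone to the restored image for orientation. Validation is largely simulated, so seek independent confirmation of the populations.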